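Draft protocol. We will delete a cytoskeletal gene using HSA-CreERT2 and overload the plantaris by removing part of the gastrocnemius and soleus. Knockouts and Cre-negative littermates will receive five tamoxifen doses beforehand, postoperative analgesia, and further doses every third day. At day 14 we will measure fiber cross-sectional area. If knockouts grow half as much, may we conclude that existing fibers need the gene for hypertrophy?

Comments. Surgical swelling often inflates muscle weight, but you are measuring fiber area.

My concern is that one marker decides which cells are altered in a tissue undergoing change. Newly abundant cells may share it, and their contribution then goes to the wrong account. In allergic mouse lungs, an antibody intended to remove neutrophils can take eosinophils too, probably because they carry its target.

Your postoperative doses coincide with satellite cell progeny switching on HSA, and may delete the gene in them, probably before fusion. Halved growth could thus reflect faulty progenitors beside competent fibers. Labs differ on this, but a fiber-specific claim is secure only if deletion occurs while satellite cells are quiescent.

1. Give the five doses on days −18 to −14, and omit the rest.
2. Verify deletion in unoperated muscle.
3. Test sorted myogenic cells, including differentiating ones, on days 3–7. Extend the washout if they show tamoxifen-dependent recombination.
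4. Quantify expression restored by fusion with in situ hybridization. If it is substantial, treat normal growth as inconclusive.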